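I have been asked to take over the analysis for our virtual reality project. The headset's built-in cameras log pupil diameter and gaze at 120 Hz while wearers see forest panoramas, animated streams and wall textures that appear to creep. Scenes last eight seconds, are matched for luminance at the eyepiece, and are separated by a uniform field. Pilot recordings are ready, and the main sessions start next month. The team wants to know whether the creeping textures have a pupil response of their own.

My biggest decision is which samples count. Letting the eye settle for two seconds sounds sensible, but responses to luminance-matched scenes can separate within half a second. If the textures cause a passing constriction, I would see only its aftermath and might call it dilation. A headset does nothing to change that.

First, I will subtract each trial's baseline, taken from the preceding uniform field, and average all eight seconds for every scene type. That is my primary score. The short stretch common to all scenes costs little.

Second, I will overlay the pilot curves and find where they separate. If the team wants the shared portion removed, that is the cut. I expect around 350 ms, but the evidence is slight and may not transfer to our optics. Scenes brighter than the field could keep the reflex dominant longer, and overlap does not tell me when the reflex ends.

Third, I will fit diameter = a + b × time across the early divergence, provisionally 400-650 ms, and compare b within wearers. A negative b shows narrowing that the mean could hide.

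Fourth, eight seconds will water down a transient, so I will commit now to reporting 0-2 and 2-8 second means too. I will show whole traces and state whether losing the first second changes our conclusion. At any plateau I will inspect absolute diameter, because a pupil near 8 mm can hardly widen further. The late mean would suffice if we cared only about sustained arousal.

Fifth, I will request a non-creeping twin of each texture, with similar luminance, colours and shapes, and ideally equal contrast and spatial frequency.

Sixth, wearers will rate each texture's motion after recording. For each one, I will compare those who saw creeping with those who did not, confirming similar gaze stability. That holds the image constant, although I may have few trials to compare. Unless these controls point to perception, I will describe the effect as stimulus-specific.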